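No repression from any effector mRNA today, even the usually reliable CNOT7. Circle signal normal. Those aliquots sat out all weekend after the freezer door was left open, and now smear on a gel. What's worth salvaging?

None of those effector aliquots is worth saving. A smear after a warm weekend means they're degraded, which explains why even CNOT7 failed. Cleanup won't repair them, and raising the dose mostly adds fragments. Record today's run as a reagent failure, since it says nothing about the effectors.

The circle is worth keeping, given its normal signal. If it was in the same freezer, run it beside a good prep on a denaturing gel to check for nicking. Plasmids, linear templates and primers are very likely fine, and any effector aliquots stored elsewhere are your quickest way back. Be more suspicious of thawed polymerase, capping reagents and NTPs, and try a small transcription before committing to a batch.

Otherwise, remake CNOT7, your negative control and the effectors you most need from the templates. Check for a sharp band of the right size, heating the RNA at 70°C for five minutes in formamide dye first. If fresh RNA smears too, run an RNA ladder alongside to tell RNase in the gel from a problem with the prep.

Confirm that the new CNOT7 represses at your usual dose before repeating the panel, then store single-use aliquots at -80°C, split between two freezers.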